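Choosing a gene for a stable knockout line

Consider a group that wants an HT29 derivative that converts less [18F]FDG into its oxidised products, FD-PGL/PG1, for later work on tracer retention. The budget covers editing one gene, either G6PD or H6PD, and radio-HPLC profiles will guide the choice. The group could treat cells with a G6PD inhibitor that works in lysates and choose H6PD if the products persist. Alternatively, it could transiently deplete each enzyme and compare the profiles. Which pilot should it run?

The depletion pilot is the sound choice, because the inhibitor pilot can send months of editing towards the wrong gene. At 100 µM, DHEA prevents most oxidation of glucose-6-phosphate in lysates, but intact HT29 cells respond with greater FDG uptake and a greater share of label in FD-PGL/PG1. G6PDi-1 at 50 µM also raises both. The proposed rule would then select H6PD. In the absence of drugs, however, H6PD knockdown makes little difference, and G6PD knockdown lowers the share by around two thirds.

The rise might reflect a substrate-dependent drug effect, increased tracer supply or slower product removal. Outcomes also differ among laboratories, so the group should verify the pattern in its own cells as follows.

1. Transfect three sets of cultures with 12.5 nM siRNA pools: one against G6PD, one against H6PD and one non-targeting.
2. Confirm by immunoblot, in parallel wells, that each target protein is depleted.
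3. At 72 h, label with FDG for 1 h without inhibitors, using 1 g/L glucose as the starting condition.
4. Wash the cells, measure their radioactivity and divide by cell number to obtain uptake.
5. Separate extracts by radio-HPLC. Divide FD-PGL/PG1 activity by total activity in the chromatogram, and compare each knockdown with the control.
6. If inhibitors will feature in later work, test each against vehicle in intact cells, adding it with the tracer or 1 h earlier, and take the same measurements.

In the last step, a decrease supports the ordinary interpretation for that drug and model. An increase shows that the peak cannot report inhibition there, but does not show that the enzyme escaped inhibition. An unchanged share is uninformative until drug activity and a signal well above background are established. Assaying lysates with FDG-6-phosphate is optional, as they can miss oxidation that whole cells carry out.

Commit the editing budget to the gene whose confirmed knockdown clearly lowers the product share.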